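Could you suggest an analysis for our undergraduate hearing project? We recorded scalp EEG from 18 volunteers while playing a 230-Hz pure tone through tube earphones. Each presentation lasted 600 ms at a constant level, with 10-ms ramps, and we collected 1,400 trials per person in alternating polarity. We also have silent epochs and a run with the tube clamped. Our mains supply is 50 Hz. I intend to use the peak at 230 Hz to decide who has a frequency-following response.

Testing at 230 Hz is the right choice. Extra targets are needed when a tone is amplitude modulated, because the sound then contains sidebands at the carrier plus and minus the modulation rate, and a healthy listener may respond detectably only there. Your tone holds a constant level, so it has no such sidebands.

Average each polarity in the time domain and subtract one average from the other. Fourier transform the segment from 50 to 550 ms without padding, which gives you exactly 115 cycles. Divide the power at 230 Hz by the mean power of 20 neighboring bins, skipping the mains harmonic at 250 Hz. If the noise is locally flat, the null distribution is F(2, 40), and a ratio above 3.23 passes at 0.05. One target needs no correction.

Run the same rule on equal numbers of silent epochs to estimate false positives, and inspect the clamped run for leakage. For anyone below threshold, review the noise and trial count, then report "not detected," which does not establish impaired hearing.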